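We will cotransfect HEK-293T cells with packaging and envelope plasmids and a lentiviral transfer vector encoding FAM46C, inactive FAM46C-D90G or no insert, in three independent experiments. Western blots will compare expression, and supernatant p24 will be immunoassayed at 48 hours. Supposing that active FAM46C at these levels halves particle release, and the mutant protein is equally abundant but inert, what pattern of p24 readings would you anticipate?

The expected pattern is similar p24 for the empty vector and D90G, with wild-type FAM46C giving about half as much. Setting the empty vector to 100% in each experiment, that is roughly 100%, 100% and 50%, with comparable wild-type and mutant bands on the blots.

This reading could be undone if the FAM46C sequence itself hampered vector production, since inserts can lengthen the genome or impair its packaging. However, p24 measures capsid protein made from the packaging plasmid, and Gag assembles and buds even without a vector genome. Poor genome packaging would therefore mainly lower infectious titre and have little effect on p24. In addition, the D90G insert has the same length and differs at only one codon, so any burden from the sequence should fall equally on both constructs. It could not plausibly create a twofold gap between them.

The straightforward prediction holds. Wild type should give about half the p24 of either control across the three experiments, and that difference can be attributed to active FAM46C protein.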